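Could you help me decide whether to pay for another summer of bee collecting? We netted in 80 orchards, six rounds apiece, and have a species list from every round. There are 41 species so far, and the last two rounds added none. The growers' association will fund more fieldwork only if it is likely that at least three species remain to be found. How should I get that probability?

Estimate Pr(richness ≥ 44) with a data-augmented occupancy model, but check completeness first: average [1 − ψ(1 − (1 − p)^6)]^80 over pilot distributions of occupancy ψ and detection p.

Yours probably approaches zero. Under JAGS with Beta(0.001, 1) inclusion, that is precisely when inclusion indicators crawl and richness R-hat can exceed 1.5 or reach infinity. Don't buy fieldwork because of that. Thin sampling typically mixes better, while giving loose, frequently excessive totals.

Start from contrasting indicator values, review hyperparameters separately, and inspect each richness trace. If they stick, flag your probability as undependable.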